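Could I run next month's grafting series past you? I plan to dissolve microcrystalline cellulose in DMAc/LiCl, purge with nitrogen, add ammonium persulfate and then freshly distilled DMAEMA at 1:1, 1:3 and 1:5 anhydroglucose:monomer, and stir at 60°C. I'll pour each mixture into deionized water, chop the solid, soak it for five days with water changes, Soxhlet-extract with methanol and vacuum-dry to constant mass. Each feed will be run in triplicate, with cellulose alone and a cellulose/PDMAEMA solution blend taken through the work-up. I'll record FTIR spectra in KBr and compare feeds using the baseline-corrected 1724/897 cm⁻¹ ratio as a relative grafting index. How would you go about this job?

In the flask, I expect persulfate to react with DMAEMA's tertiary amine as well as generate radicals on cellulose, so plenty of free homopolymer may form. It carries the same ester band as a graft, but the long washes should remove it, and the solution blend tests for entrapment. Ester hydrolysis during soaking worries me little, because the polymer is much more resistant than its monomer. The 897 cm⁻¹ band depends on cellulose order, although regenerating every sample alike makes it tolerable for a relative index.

Since the index relies on washing out that homopolymer, I next ask whether anything in the flask could make it insoluble. With a divinyl crosslinker or irradiation, PDMAEMA can form small gel particles even in a mixture that still pours. These would be buried in the precipitating cellulose, resist every solvent and be counted as grafts. This recipe uses neither, and the monomer is freshly distilled, so I expect soluble chains that can diffuse out of the chopped solid. The solution blend is therefore a fair model of what the washes must remove, and I see no need for a separation before precipitation.

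I also consider whether the washes could carry away product. An exceptionally heavily grafted chain might disperse in water, but with much of the monomer going to homopolymer, I expect most of the cellulose to be lightly modified and to precipitate. The comparison claims only a relative index for identically isolated solids.

I would run the three feeds in triplicate as planned and read their 1724/897 cm⁻¹ ratios against the cellulose and blend controls.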